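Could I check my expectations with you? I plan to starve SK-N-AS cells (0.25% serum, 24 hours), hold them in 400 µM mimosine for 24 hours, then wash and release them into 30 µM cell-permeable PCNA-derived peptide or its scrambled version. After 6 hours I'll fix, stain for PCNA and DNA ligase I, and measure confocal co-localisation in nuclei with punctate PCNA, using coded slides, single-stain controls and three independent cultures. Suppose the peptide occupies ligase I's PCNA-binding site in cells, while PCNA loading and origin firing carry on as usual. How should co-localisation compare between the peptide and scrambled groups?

Ligase I reaches replication foci mainly by docking on PCNA through its N-terminal PIP motif. If the peptide occupies that site while PCNA still loads, the PCNA foci should persist but recruit less ligase.

I would first ask whether the two groups are fixed at different cell-cycle stages, since the peptide arrives at release. To mimic lost recruitment, it would have to leave many scored nuclei outside S phase. However, both groups share the same synchronisation, you assume normal origin firing, and selecting punctate PCNA restricts you to replicating cells. Slower forks might shift the mix of early and mid-S patterns, but ligase I accompanies PCNA in both, so that effect should be small.

Diffuse nuclear ligase also overlaps PCNA by chance, and this won't fully cancel because displaced ligase joins that pool. It could hide the effect in a thresholded overlap score, but an intensity correlation within each nucleus should still register the loss of enrichment at foci.

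You should therefore see lower co-localisation with the peptide than with the scrambled control, with PCNA remaining punctate and ligase I becoming more diffuse. Expect a reduction to a nonzero level, best measured as Pearson's coefficient within nuclear masks.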